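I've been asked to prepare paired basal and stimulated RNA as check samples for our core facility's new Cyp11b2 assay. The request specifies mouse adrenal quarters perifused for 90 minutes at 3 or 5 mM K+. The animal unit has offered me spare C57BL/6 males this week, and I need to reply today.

My samples have to differ, and with those males I would probably bank two batches of baseline RNA. Their ability to raise aldosterone in vivo doesn't guarantee a response in fragments. Female fragments should give about twice the transcript, so I'll request females and stimulate one gland from each, keeping the other basal. I'll also use the overnight potassium-deficient feed, though I don't know that it's essential. The case against males is slim enough to check separately. Before banking anything, I want to see normalized Ct fall by about one cycle.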